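Dear colleague,

Anyone culturing brain organoids would assume that a few days' rest does a fresh slice good. Yet slices of mature organoids left floating that long can refuse to stick to coated glass that holds freshly cut ones. Possibly the cut face heals over. Someone who blames the coating could reformulate it for weeks.

The general point is that living material arrives at a test already shaped by where it waited. That brings me to your plan.

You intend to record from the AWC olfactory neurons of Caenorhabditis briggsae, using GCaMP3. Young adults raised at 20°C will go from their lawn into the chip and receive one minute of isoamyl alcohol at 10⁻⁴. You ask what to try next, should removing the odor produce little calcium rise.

Your chip corresponds to the coated glass, and the lawn to the floating period. Adjusting the odor would leave that earlier period untouched, and you might wrongly decide that this species lacks the response.

The slices can't tell us which history matters, but C. elegans offers a lead. Its wild-type adults, taken straight from food, can give a flat average after such a pulse, even with tenfold more odor, whereas starved ones respond. Nobody knows why, and laboratories disagree, so for your species this is only a suspicion.

Try time off food first. Hold separate groups on unseeded plates for 0, 15, 30, 60 and 120 minutes, imaging at least ten of each, with buffer-only switches for comparison. Include starved C. elegans to verify odor delivery. If responses emerge, adopt the shortest reliable interval, counting the minutes in the chip.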